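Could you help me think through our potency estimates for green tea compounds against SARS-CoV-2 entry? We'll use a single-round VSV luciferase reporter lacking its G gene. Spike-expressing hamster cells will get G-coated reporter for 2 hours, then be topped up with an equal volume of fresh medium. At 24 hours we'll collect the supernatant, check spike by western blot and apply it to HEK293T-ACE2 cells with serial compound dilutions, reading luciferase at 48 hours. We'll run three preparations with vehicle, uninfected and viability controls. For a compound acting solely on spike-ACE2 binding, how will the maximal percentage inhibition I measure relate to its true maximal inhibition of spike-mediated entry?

The inoculum is topped up but never removed, so unadsorbed G-coated reporter ends up in your harvest. Twofold dilution and a day at 37 °C won't eliminate it, and because G mediates entry so efficiently, the remainder could rival or exceed your spike-mediated infectivity. It enters independently of ACE2, and none of your controls, including the western blot, will reveal it.

Your measured maximum will therefore underestimate the true one. Approximately, measured inhibition equals true inhibition multiplied by the fraction of signal that comes from spike. If G contributed half, for illustration, a complete blocker would plateau at 50%, and if it contributed 90%, at just 10%. The plateau may vary between preparations, and the concentration giving an absolute 50% reduction will be inflated or never reached.

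Remove the inoculum after 2 hours, wash several times, and add medium containing a neutralising anti-VSV-G antibody such as I1. Make a parallel preparation in cells lacking spike to measure residual carryover, and confirm that a spike-neutralising antibody brings the signal close to that background.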